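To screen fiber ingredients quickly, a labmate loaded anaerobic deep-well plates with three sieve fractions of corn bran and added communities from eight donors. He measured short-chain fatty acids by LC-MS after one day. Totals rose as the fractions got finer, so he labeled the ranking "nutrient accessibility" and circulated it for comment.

Add a plate of inert beads before keeping that label. Particles with no food value can slightly increase these acids, and fine ones do so most, which could mimic your ranking. Match washed beads to all three fractions, vary their mass from 0 to 250 mg per mL, and use the same donors. Supply equal glucose throughout, because unfed wells would reveal little. Even 5% need not erase the effect. Compare bead and bran trends within donors at approximately equal surface area. Not every laboratory sees this, so establish its size in your plates.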